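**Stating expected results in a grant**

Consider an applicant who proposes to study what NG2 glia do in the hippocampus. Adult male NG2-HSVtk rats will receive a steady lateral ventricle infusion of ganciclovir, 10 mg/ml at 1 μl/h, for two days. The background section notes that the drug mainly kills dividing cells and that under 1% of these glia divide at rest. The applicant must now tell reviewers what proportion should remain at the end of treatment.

The application should predict that under 1% will remain, with substantial neuronal damage and loss alongside. Extrapolating from resting division greatly overstates survival in these rats, probably because deaths push the remaining glia to divide and become susceptible. Since results differ between labs, the proposal should include a two-day comparison of ganciclovir and vehicle in transgenic littermates. Its readout is infused-side hippocampal density of cells labeled for both NG2 and Olig2, a pairing that excludes pericytes. Write the aims for near-complete ablation, and make that comparison the first milestone.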